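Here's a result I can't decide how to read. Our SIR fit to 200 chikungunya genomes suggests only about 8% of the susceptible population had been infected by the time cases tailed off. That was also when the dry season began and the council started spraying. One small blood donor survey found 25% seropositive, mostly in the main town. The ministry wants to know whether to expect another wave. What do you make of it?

I would tell the ministry to plan for another wave when the rains return. Whether 8% or 25% were infected, most people remain susceptible, and the decline is better explained by dry weather and spraying than by immunity. For illustration, an R0 of 2 in the wet season requires about half the population to be immune to prevent growth. Even at 25%, each case would still produce about 1.5 more.

I wouldn't quote the 8% as an attack rate. A basic SIR model has constant transmission, so it can only explain a decline through running out of susceptibles. An epidemic that burns out at 8% implies an R0 of only about 1.04. If your early case growth or fitted R0 is well above that, something else ended the wave. The model's susceptible population is also an effective size that depends heavily on priors and sampling. If you used BEAST2's birth-death SIR with default priors, that size may be inflated, making the infected fraction look too small. This doesn't happen with every setup, so check by fitting simulated outbreaks of known size.

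The 25% needn't contradict the 8%. Donors are adults, yours were mostly urban, and some may have antibodies from earlier chikungunya or a related alphavirus. The town may simply have been hit harder, leaving outlying areas more vulnerable next time.

Next, I'd fit a birth-death skyline, estimate the reproduction number separately from case counts, and compare both with rainfall and spraying dates. Separating those two effects will need districts sprayed at different times or not at all. The most useful new data would be an age-stratified community IgG survey. About 300 people each in the town and outside it gives roughly five percentage points either way, with more needed for cluster sampling. Stored sera from before the outbreak would reveal background immunity.

For the briefing, I'd say: "Most people are probably still susceptible, so there is a substantial risk of another wave if the virus persists or is reintroduced, although its size and timing are uncertain. Keep testing fever cases through the dry season, clear breeding sites before the rains, and prepare clinics."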